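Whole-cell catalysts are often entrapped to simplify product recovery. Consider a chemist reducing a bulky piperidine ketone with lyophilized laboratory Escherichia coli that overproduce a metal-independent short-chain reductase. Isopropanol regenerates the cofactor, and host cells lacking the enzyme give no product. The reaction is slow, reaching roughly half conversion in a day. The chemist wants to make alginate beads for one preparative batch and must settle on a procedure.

Ordinary calcium alginate is the appropriate starting point. The gelling ion does deserve attention when Candida parapsilosis reduces sluggish ketones with isopropanol, because fresh zinc beads can then give substantially higher conversion. That yeast has a zinc-containing reductase, which may explain the benefit. Here the working enzyme needs no metal, so there is no catalytic zinc site to support. An effect on gel permeability has not been excluded, but slowness alone is insufficient reason to expect the same ranking.

As a starting recipe, 0.8 g sodium alginate is dissolved in 40 mL water at 50 °C and cooled. It is stirred for an hour with 4 g cells suspended in 20 mL water, then dripped into chilled 2% w/v calcium chloride. The 1.5–2 mm beads are cured for 12 hours and washed three times with 50 mM Tris at pH 7.5.

Conversion is followed over 24 hours alongside free cells at identical biomass and ketone concentration, which reveals whether entrapment costs activity. Enantiomeric excess is confirmed before the scale is increased.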